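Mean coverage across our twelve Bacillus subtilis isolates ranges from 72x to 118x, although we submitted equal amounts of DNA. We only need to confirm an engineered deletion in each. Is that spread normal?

Yes, that spread is normal, and all twelve have more than enough coverage. A 1.6-fold range is routine for pooled libraries, because small differences in quantification, library preparation and pooling change the read yield even with equal DNA input. About 30x is plenty to confirm a deletion, so there is no need to resequence or even out the depths.

Map the reads to the parental reference, open the locus in a viewer such as IGV, and check these points for each isolate:

- Coverage should fall to essentially zero across the intended interval, with normal depth on both sides.
- Reads should span the new junction, or both junctions if you inserted a cassette. This is easiest to see by also mapping to your designed mutant sequence, where they should align without clipping or mismatches.
- If you used an integrating plasmid or removed a marker, include its sequence in the reference and confirm that the parts meant to be lost are gone.

Any isolate that passes is confirmed, and you can freeze it and start your experiments.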